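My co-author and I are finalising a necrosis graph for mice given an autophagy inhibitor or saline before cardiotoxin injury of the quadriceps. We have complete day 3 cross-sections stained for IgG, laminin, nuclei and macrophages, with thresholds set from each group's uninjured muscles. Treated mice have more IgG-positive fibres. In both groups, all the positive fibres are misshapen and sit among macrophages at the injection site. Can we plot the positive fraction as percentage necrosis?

**Best answer:** Hastily discounting some of these fibres because autophagy was inhibited would understate necrosis. IgG misleads when it also fills normal-looking fibres with peripheral nuclei away from any infiltrate, since those may merely be leaky and survive. All your positive fibres are misshapen and lie within the infiltrated lesion, so ordinary counting applies.

Count blind, calculate 100 × IgG-positive fibres / all fibres in the section, and compare the groups using one value per mouse. You can plot that as percentage necrotic at day 3.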